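Dear student,

Someone selecting sugar-binding proteins displayed on phage would naturally assume that three or four rounds will uncover any binder present. But each round may enrich them only modestly, possibly through weak binding and slow growth. A rare binder can need seven or eight rounds before it turns up among a few dozen sampled clones.

The customary stopping point was suited to quicker selections, and an empty result there can't distinguish slow from impossible. With that in mind, consider your plan.

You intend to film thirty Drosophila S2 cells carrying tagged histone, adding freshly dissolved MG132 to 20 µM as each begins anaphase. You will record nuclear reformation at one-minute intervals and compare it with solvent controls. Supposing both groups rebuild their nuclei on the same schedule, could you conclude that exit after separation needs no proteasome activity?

You too would be interpreting a negative after a limited allowance of time, when a delayed effect looks just like an absent one. Your gradual enrichment is the build-up of inhibition, and your last round is the moment cyclin B runs out. Identical timing is what you'd get if the drug hadn't yet acted, so you would be dismissing the proteasome without having tested it.

The phage worker can add rounds at the end, whereas you must add time at the beginning. Although onset dosing works in human U2OS and RPE1 cells, it is about 30–60 minutes late in S2, probably because uptake is slow. Mark plenty of metaphase cells, dose them together at 20 µM, and revisit every five minutes. Disregard early exits, and keep cells that enter anaphase 30–60 minutes after dosing. The window comes from few cells, so check that yours stay separated and condensed long after controls have exited.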